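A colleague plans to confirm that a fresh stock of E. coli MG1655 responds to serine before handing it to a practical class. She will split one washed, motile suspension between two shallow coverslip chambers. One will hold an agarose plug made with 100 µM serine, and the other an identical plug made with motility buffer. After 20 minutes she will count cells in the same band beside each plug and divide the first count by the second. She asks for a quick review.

The ratio is sound. The denominator would be a problem if it came from non-swimming ∆fliC cells, because in these chambers they are missing from the zone beside the plug at 20 minutes, and dividing by their density exaggerates attraction. Here, both counts come from one swimming suspension. The cells are equally able to reach either edge, and the plugs differ only in serine, so the buffer chamber shows just what swimmers do when nothing attracts them. She should run the assay as planned and report the ratio as accumulation.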